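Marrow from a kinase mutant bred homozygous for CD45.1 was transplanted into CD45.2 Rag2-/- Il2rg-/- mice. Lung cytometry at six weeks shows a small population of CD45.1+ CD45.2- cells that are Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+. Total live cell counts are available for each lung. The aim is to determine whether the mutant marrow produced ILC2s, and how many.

Any gated count is the sum of graft and host contributions. The latter matters when both share a CD45 allele, because these hosts sometimes retain immature Gata3-high lung cells. Reports vary, and staining untransplanted mice settles it locally. Here, however, the gate requires CD45.1, which the host cannot express, so its contribution drops out. ST2 and CD25 already establish maturity. The ordinary calculation therefore holds:

Donor ILC2s per lung = (gated events ÷ live events) × total live lung cells.

Report that number and conclude that the mutant marrow generates ILC2s.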